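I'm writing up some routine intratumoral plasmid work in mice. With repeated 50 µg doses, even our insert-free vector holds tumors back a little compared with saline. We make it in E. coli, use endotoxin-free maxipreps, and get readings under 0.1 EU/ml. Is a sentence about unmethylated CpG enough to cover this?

Hold that sentence until you have repurified. Your assay cannot exclude other bacterial stimulants, and Triton X-114 can remove most of this activity without altering any CpG.

Mix in 0.03 volumes of TE-equilibrated detergent, chill on ice for 15 minutes, then give it ten minutes at 37°C. Spin at room temperature and recover the upper phase. Do this three times and precipitate with isopropanol. Treat your therapeutic plasmid likewise.

This advice rests on little evidence, so compare growth under saline, untreated vector and extracted vector. Pursue DNA sensing if the delay survives.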